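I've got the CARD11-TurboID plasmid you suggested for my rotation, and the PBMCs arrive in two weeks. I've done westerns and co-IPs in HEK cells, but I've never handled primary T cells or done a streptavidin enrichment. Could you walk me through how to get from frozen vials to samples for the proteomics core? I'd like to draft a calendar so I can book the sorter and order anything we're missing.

Allow about three weeks from thaw to submission. I'd use lentivirus, so first confirm that your plasmid is a transfer vector with a sortable marker and that you have biosafety approval.

1. This week, order CD3/CD28 beads, IL-2, a T cell isolation kit, packaging plasmids, virus concentrator, biotin and magnetic streptavidin beads. Get a cytosolic TurboID control, and ask the core about input and buffers.
2. Before the cells arrive, make, concentrate and titer virus, since CARD11's size lowers titers. Practice the enrichment in HEK cells.
3. On day 0, thaw quickly, rest for a few hours and isolate T cells. Activate at 1 million/mL with one bead per cell in RPMI with 10% FBS and 100 U/mL IL-2.
4. On day 1, spinfect at an MOI around 5, at 800 g for 90 minutes at 32°C.
5. On day 3 or 4, remove the beads. Maintain 0.5 to 1.5 million cells/mL, adding IL-2 every two days. Keep the normal medium, as biotin depletion stresses T cells.
6. Book the sorter for day 6 or 7, then expand. Around day 10, compare 15 minutes, 2 hours and 16 hours of biotin at 50 and 500 µM by blot, using an aqueous stock and a control without added biotin. A pulse that works in HEK cells can fail in expanded T cells, possibly because their own enzymes compete for biotin. TurboID may need less, but leave room for 500 µM overnight and pick the lowest dose and shortest time that label clearly.
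7. Around day 14, label 10 to 20 million cells per sample. Wash four times in cold PBS, because free biotin competes for the beads. Pellets keep at minus 80°C.
8. Lyse in RIPA with protease inhibitors and nuclease, then rotate 0.5 to 1 mg of protein with about 50 µL of beads overnight at 4°C.
9. Wash twice with RIPA, once each with 1 M KCl, 0.1 M sodium carbonate and 2 M urea, then with the core's detergent-free buffer. Blot 5% and submit the rest on beads.

Aim for three donors, piloting one first. Include stimulated and unstimulated samples if you want signaling partners, as CARD11 recruits BCL10 and MALT1 after activation. If transduction is poor, try RetroNectin and more starting cells, with Jurkats as your fallback.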